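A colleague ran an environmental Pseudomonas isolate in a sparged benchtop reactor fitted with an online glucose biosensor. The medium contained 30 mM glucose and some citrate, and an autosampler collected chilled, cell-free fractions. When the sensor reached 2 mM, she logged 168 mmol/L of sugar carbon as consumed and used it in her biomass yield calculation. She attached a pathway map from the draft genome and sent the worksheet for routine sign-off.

Multiplying the sensor's decline by six is customary, but it gives only an upper bound on sugar carbon consumed. The reading falls just as far when glucose becomes extracellular gluconate as when cells take it up. Most of the logged carbon could still have been in the reactor, to be used later, making the calculated yield too low. The pathway map cannot settle this, because conversion can occur without an annotated glucose dehydrogenase.

Before sign-off, she should quantify glucose, gluconate and 2-ketogluconate in the fractions and uninoculated medium, for example by proton NMR with an internal standard. Fractions near glucose depletion matter most, since a final sample can miss the accumulation entirely.

With S as the sum of the three in mM, the worksheet should use 6 × [S(0) − S(t)] mmol/L. Every 1 mM of either acid remaining takes 6 mmol/L off her figure. She should then check biomass against all carbon removed, including citrate, allowing for respiration and secreted products. The sensor alone is adequate if oxidation products prove negligible throughout growth.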